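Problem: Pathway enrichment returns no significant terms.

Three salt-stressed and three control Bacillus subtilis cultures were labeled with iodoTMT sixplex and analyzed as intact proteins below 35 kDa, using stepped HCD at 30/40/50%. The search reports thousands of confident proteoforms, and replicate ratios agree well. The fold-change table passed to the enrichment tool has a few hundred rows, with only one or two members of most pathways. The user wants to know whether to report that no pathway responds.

Cause: Tagged intact proteoforms shed reporter ions efficiently only at energies far above those that yield useful sequence fragments. Under stepped HCD, expect full reporter sets for only around one in four cysteine-containing identifications. Good agreement among those ratios says nothing about coverage, and an enrichment test on so few entries can easily miss a real response.

Diagnosis: Count the identifications, the share containing cysteine, and the share of that subset with six reporters. Their product is the quantified count. A cysteine share near 0.4 is ordinary for bacteria. Completeness near 0.25–0.3 points to fragmentation, which looser statistical thresholds cannot repair.

Remedy:

1. Reacquire the pool with both a CID scan at 25% for identification and an HCD scan at 80% for reporters on each precursor. This is the essential change. The identification list will shrink by about 30%, but the quantified list can nearly double. Plan on completeness of only about 0.6.
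2. Select a 2 m/z isolation width and enable FAIMS with stepped voltages, which greatly improves yield and limits compression.
3. In FLASHDeconv, combine reporters across identified and unidentified scans lying within 10 ppm in deconvolved precursor mass and 30 seconds in time.
4. Remove entries lacking cysteine or any channel. Reporters attached to a cysteine-free entry probably came from a co-isolated species.
5. If pathways remain sparse, fractionate the pool, expecting instrument time to grow much faster than coverage.
6. Repeat the enrichment with only the quantified proteins as background.

Verification: The suggested energies have not been widely optimized, and yields may differ on your instrument, so confirm completeness in a pilot before rerunning everything. Also measure a proteome labeled at known ratios in an equally labeled second proteome, to see whether compression is hiding changes.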